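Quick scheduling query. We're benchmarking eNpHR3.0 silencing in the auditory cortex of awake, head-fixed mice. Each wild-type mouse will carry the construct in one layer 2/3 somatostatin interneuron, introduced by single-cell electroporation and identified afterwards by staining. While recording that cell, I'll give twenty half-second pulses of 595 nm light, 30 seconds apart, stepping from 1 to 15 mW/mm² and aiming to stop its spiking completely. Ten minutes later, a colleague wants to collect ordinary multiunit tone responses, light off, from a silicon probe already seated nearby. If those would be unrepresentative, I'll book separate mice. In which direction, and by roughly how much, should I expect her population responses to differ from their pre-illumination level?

We need something that both lasts ten minutes and reaches enough neurons to show up on her probe. The obvious candidate is chloride loading, since eNpHR3.0 pumps chloride inward and can shift the GABA reversal potential, with rebound spiking possible when the light goes off. But our pulses last only half a second, and chloride typically recovers over seconds to tens of seconds. Most of each load should clear before the next pulse, and any remainder sits in just one cell.

Could that cell move the population? A somatostatin interneuron contacts many neighbors, so we might briefly disinhibit some of them while it is silent. Those neighbors still receive inhibition from many other interneurons, though, and we are removing one input for ten seconds in total. That gives us little reason to expect lasting plasticity large enough to appear in multiunit activity, even if we stop its spiking completely.

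The light reaches far more tissue than the construct does, so we should also think about heating. We peak at 15 mW/mm², with a duty cycle below 2%, at a wavelength that tissue absorbs less strongly than blue or green. Any warming should be slight and gone long before she starts. The mouse might see the orange flashes and become more alert, but that too should fade over the gap. Arousal and movement will still vary in an awake animal, as they would in any of her sessions, and separate mice would have the same variability. Her probe is already seated, so we add no fresh insertion disturbance.

We should expect no systematic shift in either direction, with an effect of essentially zero against her normal variation between recording blocks. I am very confident of that. Let her record in the same mice ten minutes later, as planned, and don't book separate animals.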